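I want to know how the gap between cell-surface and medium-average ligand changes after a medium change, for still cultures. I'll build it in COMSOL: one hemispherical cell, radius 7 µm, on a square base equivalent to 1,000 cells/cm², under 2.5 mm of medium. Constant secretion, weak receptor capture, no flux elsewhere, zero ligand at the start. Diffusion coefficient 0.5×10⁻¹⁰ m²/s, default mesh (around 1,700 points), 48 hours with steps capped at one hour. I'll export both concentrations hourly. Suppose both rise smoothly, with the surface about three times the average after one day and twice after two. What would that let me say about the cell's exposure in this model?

A 7 µm cell under 2.5 mm of medium does make me wonder whether 1,700 mesh points can resolve the local gradient. Automatic meshes usually refine around small curved features, though, and we can check your numbers independently.

Your base is about 316 µm square. For secretion rate Q, the local excess around a hemisphere of radius a is about Q/(2πDa), and it develops within seconds to minutes. The vertical gradient adds about QH/(3DA), for depth H and base area A, and settles with a time constant of roughly 3.5 hours. Meanwhile, with weak capture, the average rises as Qt/(AH). Together these give rough surface-to-average ratios of 2.8 at one day and 1.9 at two. That agrees with your output, so mesh error is unlikely to be large enough to alter the interpretation. Hourly output will miss the initial local jump, but that doesn't affect the later values.

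You can say that, in this still-medium model, the cell sees substantially more ligand than the medium average indicates, about threefold at one day and twofold at two. The absolute gap builds over roughly the first half day and then stays nearly constant. If the average is one unit on day one and two on day two, the surface goes from three to four. The ratio falls because ligand accumulates in the bulk, while the cell's exposure keeps rising, so the average understates exposure proportionally most soon after the medium change.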